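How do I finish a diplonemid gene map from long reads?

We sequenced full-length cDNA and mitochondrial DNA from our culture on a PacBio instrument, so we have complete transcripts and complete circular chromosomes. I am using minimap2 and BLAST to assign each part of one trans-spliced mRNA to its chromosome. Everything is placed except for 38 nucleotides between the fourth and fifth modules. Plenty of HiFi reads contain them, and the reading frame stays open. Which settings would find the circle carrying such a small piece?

Extend modules four and five into their own genomic flanks, allowing A-to-G and C-to-T differences, before you look for another circle. Diplonemid mitochondria can have dense A-to-I and C-to-U editing at module ends. Aligners stop there, so the end of an ordinary module looks like a separate piece. Accurate long reads faithfully report those edits, and smaller seeds may still fail. Your coverage and open frame fit either explanation.

1. In transcript orientation, take about 55 genomic bases after the module four match and 55 before the module five match.
2. Replace G with A and T with C in both flanks and in the cDNA.
3. Continue each alignment into the missing stretch without gaps. Either side, or both, may supply it.
4. Restore the real bases. Differences should be genomic A opposite cDNA G, or genomic C opposite cDNA T. With equal base frequencies, L recoded bases match by chance with probability 0.5^L, so three or four mean little.
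5. Consider any remaining T run at the junction as appended uridines, which can number up to about 50.
6. If the extension fits, enlarge the module and keep your count. Annotate edits and added uridines separately, and flag boundary bases with two possible origins.

To confirm, remap the RNA reads with a reduced-alphabet aligner and check your DNA reads for genomic variants. Look for precursors that join the stretch to both the module body and its unprocessed flank. The edited protein should generally resemble its homologues more closely. Glyoxal treatment, RNase T1 cleavage and primer extension can confirm inosines directly.

If neither side fits, search all contigs and raw DNA reads with the same tolerance. Tiny modules remain possible, as do unsampled chromosomes, so leave the stretch unassigned until you locate it.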